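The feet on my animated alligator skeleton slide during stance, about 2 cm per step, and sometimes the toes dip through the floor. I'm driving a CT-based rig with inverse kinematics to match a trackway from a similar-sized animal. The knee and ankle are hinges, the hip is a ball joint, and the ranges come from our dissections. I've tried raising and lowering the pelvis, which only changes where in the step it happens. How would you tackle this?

I suspect the leg can't reach its targets, because alligators rely on pelvic yaw and on long-axis rotation below the knee, which pure hinges remove.

First check that each foot target is fixed in world space during stance, with flat animation curves. If it is, turn off the joint limits for one stride. If the sliding stops, recheck whichever limit was being hit. Dissection ranges can underestimate living motion, so compare the pose with X-ray data from walking alligators, and widen the limit if they use it. If the sliding persists with the knee straight, rescale the trackway by foot length and match pelvic travel to stride length.

Otherwise, add roughly 10 to 15 degrees of pelvic yaw each way, and allow knee and ankle long-axis rotation, starting with your dissection ranges.

For the dipping toes, add a joint at their bases, pin them to the floor, and let the heel lift, leaving clearance for the missing pads.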